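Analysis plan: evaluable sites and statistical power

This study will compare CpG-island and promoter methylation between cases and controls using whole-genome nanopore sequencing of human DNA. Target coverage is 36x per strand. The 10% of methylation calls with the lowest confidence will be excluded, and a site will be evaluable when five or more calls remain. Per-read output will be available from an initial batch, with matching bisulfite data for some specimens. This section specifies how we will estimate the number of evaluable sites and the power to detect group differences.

Conventional planning treats excluded calls as a random sample of coverage, which wrongly spreads failures evenly over the genome. Because they recur at specific positions, a projected loss below 1% can correspond to an actual loss near 10% in islands. Additional sequencing may do little to restore these positions. We will therefore measure evaluability directly within each genomic context.

Provisional allowance. Until the initial batch is processed, we will assume that filtering removes 10% of island sites beyond those with insufficient reads. Support for this value is limited, and our own measurement will supersede it.

Primary calculation. One confidence threshold will apply genome-wide. Total calls (N) and accepted calls (V) will be recorded per site and strand, matching the final analysis. Dropout from filtering will equal the number of sites with N ≥ 5 and V < 5 divided by all sites in the context. Contexts will comprise islands, GC-content bins, and CpG-rich and CpG-poor promoters, separated at an observed-to-expected CpG ratio of 0.6. Sites with N < 5 will be reported separately.

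Power. Simulations will draw from the empirical distribution of V in the target regions. A random-loss model will be acceptable only if per-site failure counts look binomial.

Sensitivity analysis. Comparisons will be rerun without evaluable sites whose (N − V)/N exceeds the genome-wide discard fraction. This set will include many chance exceedances but may be less dependable overall.

Validation. Bisulfite values will be examined separately for lost sites, sites removed in the sensitivity analysis, and all remaining sites, since using only jointly called positions would mask dropout. Loss appears to favor unmethylated sites, so regional means will be reported as potentially overestimated.

Contingency. If power is inadequate, we will assess a more permissive threshold or an alternative caller and verify its accuracy before adoption. Any change in model, chemistry or strand pooling will trigger remeasurement.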